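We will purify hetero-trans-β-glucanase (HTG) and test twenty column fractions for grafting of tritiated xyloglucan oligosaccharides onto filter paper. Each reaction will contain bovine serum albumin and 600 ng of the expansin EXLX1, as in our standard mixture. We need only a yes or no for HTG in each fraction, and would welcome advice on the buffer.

Reviewer's comment: With an enzyme and its helper in one tube, I first asked whose activity the buffer should favour. Conditions that suit an enzyme can conceal a helper's contribution. For unknown reasons, EXLX1 barely stimulates HTG at the enzyme's optimum, pH 5.5, although it clearly does so at 4.5. That misleads anyone judging the expansin by the extra counts.

Your decision doesn't rest on those extra counts. Expansin alone gives background, and HTG works without it, so losing the stimulation leaves an active fraction active and an empty one empty.

Use the optimum, pH 5.5, in 0.15 M succinate with your usual albumin. Incubate for 24 hours at 22°C, wash out the unbound label, and keep the fractions that count clearly above inactive-enzyme blanks.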